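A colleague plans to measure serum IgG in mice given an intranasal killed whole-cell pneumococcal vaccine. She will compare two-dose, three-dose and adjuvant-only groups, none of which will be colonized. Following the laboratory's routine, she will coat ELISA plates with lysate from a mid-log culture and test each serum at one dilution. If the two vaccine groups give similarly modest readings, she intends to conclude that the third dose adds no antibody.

A quick verdict of "no added antibody" would treat binding to one lysate as though it were the whole response. Growth conditions affect which antigens a lysate offers, even at matched total protein. In colonized mice and adult carriers, sera generally react weakly with mid-log broth lysate and more strongly with biofilm lysate from a strain that forms biofilms well. The same has not been established for vaccination, so I suggest she begin with a small check.

1. She should test her coating strain by crystal violet staining and bring in a strong biofilm former, such as TIGR4, if little biofilm appears.
2. For biofilm, she should seed a 100 mm polystyrene dish with culture diluted 1:100 in Todd-Hewitt broth with yeast extract, then leave it for 24 hours at 37°C in 5% CO₂.
3. The adherent growth is washed twice, taken up in 1 mL PBS and pelleted. A separate broth culture is harvested at an optical density of 0.3–0.5.
4. Both are lysed identically with detergent, assayed for protein and coated in separate wells at 2 µg/mL in PBS, overnight at 4°C.
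5. A few sera from each of the three groups are titrated on both coatings, next to negative control serum.

If biofilm lysate increases the signal relative to that control, or changes the gap between schedules, her answer depends on the coating.

Is this sure to uncover more antibody? No. She can rely on the preparation, and on the general advantage of biofilm lysate for carriage sera. With vaccine sera it is only worth trying, and the two schedules may look alike on both coatings. My recommendation is to approve the plan with the titration first, and to carry both lysates into the main assay if either sign appears.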